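A cup of recovery gel looks like a meal for a mouse pup. Yet pups separated from their mothers and weaned early onto gel alone are light and high in stress hormone, while those given moistened chow stay near normal. The gel's scant protein and missing vitamins may be responsible.

Likewise, isolated mouse muscle stretched in buffer with glucose and amino acids activates growth signals without detectably making more protein. In complete culture medium it does both, possibly because it is better nourished.

In each case, something that passes for food may fall short, and the shortfall is read as biology.

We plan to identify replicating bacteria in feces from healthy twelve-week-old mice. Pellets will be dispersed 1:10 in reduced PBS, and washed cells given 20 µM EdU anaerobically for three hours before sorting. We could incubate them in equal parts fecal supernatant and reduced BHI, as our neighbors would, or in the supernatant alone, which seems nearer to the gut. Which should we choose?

Here too, living material must grow on a supply that merely seems adequate, and any shortage will lower its output.

| Part | Pups | Muscle | Bacteria |
|---|---|---|---|
| Doubtful supply | Gel | Buffer | Diluted supernatant |
| Demand | Growth | New protein | New DNA |
| Misreading | Separation stunts | Stretch adds nothing | Nothing replicates |

Choose the first option. Diluted supernatant alone gives essentially no labeling in three hours, probably because it cannot support replication. Mixed 1:1 with reduced BHI containing hemin, it labels about as well as pure broth. Run a pure-broth tube alongside, and subtract a clicked no-EdU control.

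Unlike chow for a mouse, broth is not these organisms' normal diet, and it favors fast growers. Report the sorted cells as having replication potential in this medium, without claiming that they were replicating in the gut.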